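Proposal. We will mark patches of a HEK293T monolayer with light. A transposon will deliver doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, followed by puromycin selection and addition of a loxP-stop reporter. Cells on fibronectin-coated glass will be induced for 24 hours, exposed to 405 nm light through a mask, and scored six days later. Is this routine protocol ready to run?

Review. Not every step here happens just once: each enzyme molecule must be cut free in two places. When success requires two inefficient events, their probabilities multiply if they are independent. A yield of 30% at each would leave 9% overall.

Your two events are the PhoCl cleavages, and missing either leaves Cre attached to a cytoplasmic anchor. In stable, inducible HEK293T cells, this layout can photoconvert without detectable recombination, so you risk blank patches and a week spent blaming the mask. Incomplete cleavage is only a plausible explanation, since the version known to fail also lacks Cre's first 16 residues.

Please rebuild before starting. Use full-length Cre with a free N-terminus, followed by one PhoCl and two ERT2 domains joined by about seven glycine-serine residues. One cut then removes both anchors. Some dark recombination will remain, so titrate the 24-hour doxycycline pulse from 2-10 nM, wash it out, and illuminate promptly. Score reporter switching against doxycycline-only cells, and choose the dose with the best contrast that still fills the patches adequately.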